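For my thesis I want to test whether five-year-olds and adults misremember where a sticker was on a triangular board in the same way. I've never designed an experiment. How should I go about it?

Give both groups the same hiding game and compare the direction of their errors separately from their size, since children will almost certainly be more scattered.

1. Aim for about 30 per group, checking this with your supervisor through a power calculation. Apply early for ethics approval, including parental consent.

2. Use a plain, wipeable equilateral board with 40 cm sides. Choose 12 locations, spread near the corners, edges and middle.

3. Show the sticker for three seconds, hide the board for five while swapping in an identical blank one, then have the person place a token where the sticker was. Keep seating and orientation fixed.

4. Give three practice turns, then each location twice in shuffled order, with a break, taking about 15 minutes. Add a few turns copying a visible sticker to measure placement skill.

5. Photograph each response from a fixed overhead position and extract coordinates in ImageJ.

6. Draw arrows from each true location to each group's average response. Compare pull towards the nearest corner and towards the centre, using one average per person for each measure. Look at the individual locations too, since spots along the edges may also attract responses and those two averages could hide that. Similar directions suggest a shared pattern, even if the children's arrows are longer.

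Pilot with five children first, and shorten the game if they flag. A tablet saves measuring and is better if the physical board isn't essential.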